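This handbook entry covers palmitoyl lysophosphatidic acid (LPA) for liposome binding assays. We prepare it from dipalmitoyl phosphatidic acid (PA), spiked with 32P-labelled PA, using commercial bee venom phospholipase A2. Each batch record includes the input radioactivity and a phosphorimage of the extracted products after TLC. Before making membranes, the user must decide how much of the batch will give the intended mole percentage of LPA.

Most people first check that only LPA lights up, then assume full conversion. However, apparent phosphatase contamination in the enzyme can turn LPA into unlabelled monopalmitin, which would enter your membranes unnoticed. The evidence is only qualitative, so check every lot.

1. Count both extraction phases from the digest and an enzyme-free blank, because detached phosphate leaves the organic layer.

2. Wash the aqueous phases with butanol before counting phosphate, because unextracted LPA would inflate the result.

3. Calculate f = (digest phosphate counts − blank phosphate counts)/input counts. At most 1 − f of the starting lipid remains as LPA.

4. Run neutral lipid standards beside the extract in hexane/diethyl ether/acetic acid (60:40:1) and spray with primuline. Phospholipid solvents crowd monopalmitin and fatty acid together near the front.

5. Purify the LPA by preparative TLC and stain a sample again, since either contaminant can alter a bilayer.

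6. Measure the purified stock by phosphate assay and formulate from that value, because it reflects both side reactions and handling losses.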